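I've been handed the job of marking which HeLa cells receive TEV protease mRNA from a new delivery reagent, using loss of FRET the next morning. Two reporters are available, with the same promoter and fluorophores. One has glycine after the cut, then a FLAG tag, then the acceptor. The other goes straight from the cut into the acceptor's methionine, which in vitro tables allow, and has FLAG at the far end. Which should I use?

They only look equivalent if a tolerance established in a tube holds in a cell. Whenever a rule moves to new surroundings, it brings along the old surroundings' rates, and predicts that things will go as they did there. I remember that bacteria recover in broth from a dose of the oxidant diamide that prevents all colonies on agar, probably because scattered cells can't clear it together.

My broth is the purified digest, and my agar is a bulky fusion in cytoplasm. If cutting is slower than the table implies, cells that received the mRNA will keep their FRET. I'd score them as missed and underrate the reagent.

For TEV, this is a known problem. A site pressed against a folded domain can be mostly uncut after a night with protease, probably because the domain blocks approach, and methionine in place of glycine can leave FRET almost at control level. So the tag's position matters: in the first reporter it serves as a charged spacer, allowing nearly complete cleavage and preserving the freed acceptor.

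I'll take the first. Before scoring delivery, I'll co-transfect a modest dose of protease plasmid as a positive control, and look for FRET near zero with little variation among cells.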